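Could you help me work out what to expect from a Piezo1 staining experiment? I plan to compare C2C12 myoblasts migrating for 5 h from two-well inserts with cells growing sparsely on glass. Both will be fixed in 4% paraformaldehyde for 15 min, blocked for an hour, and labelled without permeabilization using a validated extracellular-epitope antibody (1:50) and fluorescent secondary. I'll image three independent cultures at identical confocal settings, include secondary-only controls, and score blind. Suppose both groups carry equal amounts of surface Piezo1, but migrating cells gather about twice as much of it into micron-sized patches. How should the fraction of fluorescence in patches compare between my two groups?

Let's start with what the antibody can see. In intact cells it reports surface Piezo1, and we've assumed equal totals. If we put an illustrative 20% in patches in sparse cells, we have 40% in migrating cells. Micron-sized patches are well within confocal resolution, so the question is whether processing preserves those shares.

Could fixation rearrange the channel? Formaldehyde makes very short crosslinks between molecules that are already neighbours, so it has little means of gathering distant channels into a micron-sized patch. Dispersal would require patches to come apart before being fixed, whereas a huge protein in a crowded assembly offers plenty of crosslinking sites. Small local shifts are plausible, but they would barely affect our score.

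We should also consider the labelling. Paraformaldehyde leaves some membrane proteins mobile, and bivalent antibodies could draw those together, which a secondary-only control wouldn't reveal. Suppose a tenth of the diffuse pool joined scoreable patches in both groups. Our 20% and 40% would become 28% and 46%, still a ratio of about 1.6. To bring that down to 1.2, we would need nearly half the diffuse pool to move into large patches. That seems unlikely for such a bulky, partly anchored channel after fixation, where residual clustering should mostly produce smaller puncta. Adding 0.1–0.2% glutaraldehyde to one quenched coverslip would check this, provided the epitope survives.

So we should expect the fraction of fluorescence in patches to be roughly twice as high in migrating cells, perhaps somewhat less, with similar total surface signal. We should subtract background, keep the patches below detector saturation, and apply the same intensity and micron-scale size criteria to both groups. The ratio will be more dependable than either absolute percentage.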